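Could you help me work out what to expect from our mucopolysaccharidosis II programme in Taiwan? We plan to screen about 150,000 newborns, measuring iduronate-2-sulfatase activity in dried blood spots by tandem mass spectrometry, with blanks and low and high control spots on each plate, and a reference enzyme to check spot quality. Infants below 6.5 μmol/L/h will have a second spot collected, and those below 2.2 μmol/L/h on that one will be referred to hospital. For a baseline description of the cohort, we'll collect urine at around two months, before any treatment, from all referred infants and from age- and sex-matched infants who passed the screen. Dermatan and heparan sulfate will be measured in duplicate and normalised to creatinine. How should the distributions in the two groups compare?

Your two assays measure different things. The blood spot reports cleavage of an artificial substrate, while urine reflects whether the body keeps up with glycosaminoglycan breakdown. A small amount of residual enzyme can be enough for that.

The main risk is therefore pseudodeficiency. IDS variants that lower measured activity without causing storage are well recognised in Taiwan and considerably outnumber true disease. These infants stay low on a second spot and have a normal reference enzyme, so your controls won't remove them. At roughly one or two cases per 100,000 births, you should expect only a few affected infants among probably dozens of referrals, nearly all boys.

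Could sampling at two months hide real storage? That is unlikely for classical disease, which already raises excretion by then, and age matching handles the high infant baseline.

I would expect most referred infants to overlap the controls, with similar medians and perhaps one to three clear outliers high in both dermatan and heparan sulfate. There could be none. Plot individual values and describe the group as screen-positive, then classify infants using urine results, leukocyte activity, IDS genotype and a second sulfatase. Keep those with uncertain variants or borderline values under follow-up.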